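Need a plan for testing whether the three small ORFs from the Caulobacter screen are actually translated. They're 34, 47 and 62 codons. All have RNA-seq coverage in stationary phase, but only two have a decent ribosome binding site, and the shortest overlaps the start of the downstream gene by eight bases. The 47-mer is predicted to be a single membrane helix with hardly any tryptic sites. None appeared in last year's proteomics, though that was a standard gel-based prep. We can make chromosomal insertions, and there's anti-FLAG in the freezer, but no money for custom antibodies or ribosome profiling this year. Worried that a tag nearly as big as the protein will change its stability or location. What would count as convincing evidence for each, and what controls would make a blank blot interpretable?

I'd put a C-terminal 3xFLAG on each at its native locus and blot stationary-phase cells. Convincing evidence is a reproducible band near the expected size that disappears with a start-codon mutation or early stop, while the RNA persists. Keep all three, since many Caulobacter genes lack a recognizable ribosome binding site.

For the 34-mer, tagging would disrupt the downstream gene's start, so duplicate the overlap and ribosome binding site after the tag, silently disabling the internal start. For the 47-mer, blot whole cells and membranes, warming samples at 37°C instead of boiling. The 62-mer is probably your best prospect for untagged confirmation by targeted mass spectrometry. Last year's prep could easily have missed all three.

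Use 16% Tricine gels, 0.2 µm PVDF and a short transfer, with a second membrane to catch blow-through. Include untagged cells, a dilution series of a known small FLAG-tagged protein, and each tagged ORF expressed from a vanillate or xylose promoter. Check the tagged transcripts by RT-qPCR.

If only the induced version appears, native levels are below detection, so enrich by immunoprecipitation. If neither appears but the positive control does, suspect instability and try single FLAG, the other terminus or a chromosomal translational lacZ fusion with its own start mutant. Tag effects mainly undermine claims about abundance and location, so a controlled positive still demonstrates translation.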